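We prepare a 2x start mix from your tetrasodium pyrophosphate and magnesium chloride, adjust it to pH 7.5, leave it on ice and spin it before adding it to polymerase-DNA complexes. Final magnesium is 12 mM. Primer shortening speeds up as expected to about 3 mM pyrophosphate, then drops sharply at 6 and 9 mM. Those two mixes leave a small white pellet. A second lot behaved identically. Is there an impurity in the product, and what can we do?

An impurity is unlikely. The pellet is almost certainly magnesium pyrophosphate, which is poorly soluble and would form with any lot. Your two highest 2x mixes contain 12 and 18 mM pyrophosphate with 24 mM magnesium. Standing gives the precipitate time to form, and spinning removes both reactants, so the reaction slows.

We suggest these changes:

- Put the pH-adjusted pyrophosphate with the polymerase-DNA complex and start with magnesium alone. Check that this preincubation doesn't itself change the rate.
- Keep the solutions at reaction temperature, and discard any cloudy mix instead of using its supernatant.
- Finish sampling before precipitation begins. Both 6 and 9 mM exceed the solubility limit of roughly 5 mM, but fresh mixtures can stay clear for around 30 seconds. This varies with conditions, so time the clouding in enzyme-free mixtures and check that several reaction half-lives fit before it.
- Keep magnesium at 12 mM, since rates need not fall as pyrophosphate chelates it. If early rates still drop at 9 mM, try more magnesium to test for depletion.

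To confirm the cause, add excess EDTA at pH 8 to a pellet, which should dissolve. Pyrophosphate diluted to 18 mM in water without magnesium should stay clear. If it doesn't, please send us the lot numbers.

Exclude the existing 6 and 9 mM results from your fit, and recheck 3 mM with the new mixing order. If your reaction is slower than precipitation, fit only the soluble range, bearing in mind that it may not reach saturation.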